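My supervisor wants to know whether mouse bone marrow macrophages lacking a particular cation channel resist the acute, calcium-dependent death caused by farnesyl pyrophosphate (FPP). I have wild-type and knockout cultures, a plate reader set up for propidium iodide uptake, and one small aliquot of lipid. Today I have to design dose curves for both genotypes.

The usual first move would be to pipette FPP onto cells in a calcium-containing buffer. But FPP can precipitate there, however I prepare the stock, and I would probably waste much of my aliquot. I will hold the calcium back instead.

After two calcium-free PBS washes, each well gets 100,000 cells in 80 µL of saline with 2.5 µg/mL propidium iodide. I record the baseline, mix in 20 µL of 5× FPP in saline, and wait 10 minutes for both genotypes. Then I trigger death with CaCl₂ at a final 2 mM and follow fluorescence relative to baseline for an hour. Wells missing either FPP or calcium should stay quiet.

P815 cells need roughly three- to sixfold less lipid in this format, but macrophages need their own titration. I will begin at 6–30 µg/mL and extend upward if necessary. Other buffer ingredients might contribute to the saving, so I will also try calcium first in the same saline. My curves will compare genotypes without establishing potency in tissue.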